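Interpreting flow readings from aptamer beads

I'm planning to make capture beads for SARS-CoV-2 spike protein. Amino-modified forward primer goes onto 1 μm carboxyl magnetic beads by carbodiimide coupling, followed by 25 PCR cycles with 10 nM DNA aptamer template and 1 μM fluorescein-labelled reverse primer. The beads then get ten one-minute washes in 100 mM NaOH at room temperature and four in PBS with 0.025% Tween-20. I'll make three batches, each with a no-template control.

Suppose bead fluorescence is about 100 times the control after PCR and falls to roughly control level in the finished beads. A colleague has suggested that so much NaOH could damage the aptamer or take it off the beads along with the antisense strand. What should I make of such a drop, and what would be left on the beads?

The fluorescein is on the reverse primer, so it labels only the antisense strand, which is held by base pairing. The aptamer strand grows from the forward primer and is anchored by an amide bond. A signal 100 times the control indicates template-dependent extension on the beads, and 100 mM NaOH, at about pH 13, separates those duplexes and washes the label away.

Losing both strands would also remove the signal, but that would require the alkali to cleave the DNA backbone or its anchor. DNA lacks the 2′-hydroxyl that makes RNA fragile in base, depurination is driven mainly by acid, and amides need far longer or hotter treatment to hydrolyse appreciably. Ten minutes in total at room temperature will cause negligible loss, and the unfolding is reversible once the beads return to neutral buffer.

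The drop therefore means that antisense removal was essentially complete, as intended. The finished beads carry covalently attached, unlabelled, single-stranded aptamer, along with any unextended forward primer, and are ready to be folded in binding buffer for spike capture.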